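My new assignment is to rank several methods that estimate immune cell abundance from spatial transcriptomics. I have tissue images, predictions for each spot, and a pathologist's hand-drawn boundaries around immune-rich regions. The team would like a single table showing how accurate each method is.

I cannot assume those boundaries caught everything. Entire dense infiltrates can go unmarked, and then my table would penalize whichever method found them. Before calling anything negative, I will pool every method's high-scoring unmarked spots and shuffle their image crops with annotated and random controls. A second pathologist will grade them without seeing groups or predictions. If the disputed spots grade above random and like the annotated ones, that points to missing labels. I will then see whether the ranking survives correcting reviewed spots and excluding disputed ones. Otherwise, it remains unresolved.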